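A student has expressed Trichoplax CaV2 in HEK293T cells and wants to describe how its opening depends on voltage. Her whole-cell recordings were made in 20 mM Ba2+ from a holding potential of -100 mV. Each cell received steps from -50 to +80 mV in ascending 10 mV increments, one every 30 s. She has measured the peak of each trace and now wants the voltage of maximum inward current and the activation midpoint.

The usual approach is to plot each peak against its voltage, which assumes that every sweep samples an equally responsive set of channels. For Trichoplax CaV2 in Ba2+, that assumption fails, because the current shrinks with successive pulses.

Write the peak on sweep n as

I(n) = A(n) × Gmax × p(V) × (V − Vrev),

where Gmax is the maximum conductance, p(V) is fractional activation, Vrev is the reversal potential, and A(n) is the fraction of the initial response remaining. In an ascending series, V rises as A falls. Dividing by driving force therefore leaves the product of A and p, with the positive voltages discounted most. The apparent peak and midpoint will probably be too negative.

To recover p, we must hold A constant. Waiting does not achieve this, since the decline persists with 60 s rests at -100 mV. A brief, strong hyperpolarization does. That fact is empirical: its mechanism is unknown, and the working settings may not be optimal. The student should record again, building every sweep as follows.

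1. Take a short baseline at -100 mV.
2. Apply -200 mV for 50 ms.
3. Go directly to the test voltage, covering -50 to +80 mV across sweeps. Try 200 ms, and confirm that the current peaks within it.
4. Return to -100 mV for 30 s. Ordinary inactivation also recovers slowly, so shorten this rest only if repeated responses stay constant.

The equation also supplies a check. At a fixed voltage, only A should vary. She should repeat a +10 mV step with and without the prepulse and plot peak against pulse number, watching the leak because -200 mV stresses seals. Decay that survives the prepulse probably has another cause.

Once the series is flat, she can calculate G = I/(V − Vrev) and fit G/Gmax = 1/(1 + exp((Vhalf − V)/k)), where k is the slope factor. She should expect maximum current near 0 mV and Vhalf near -10 mV.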